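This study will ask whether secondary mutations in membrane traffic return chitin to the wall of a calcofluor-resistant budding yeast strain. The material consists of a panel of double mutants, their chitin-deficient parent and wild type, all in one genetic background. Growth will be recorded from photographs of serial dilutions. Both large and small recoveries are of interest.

The customary first choice would be YPD, with extra calcofluor for faint effects. However, YPD can miss partial recovery at 50 µg/mL and inhibit mutants without added chitin at 100 µg/mL. Our primary readout will therefore be synthetic complete agar containing 70 mM potassium phosphate, pH 7.0, to prevent precipitation, and about 50 µg/mL calcofluor. As supporting evidence is narrow, we will calibrate the dose with weak-positive and nonspecific controls. Strains reproducibly more inhibited than the parent, allowing for dye-free growth, will count as restored only if measured chitin also increases.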